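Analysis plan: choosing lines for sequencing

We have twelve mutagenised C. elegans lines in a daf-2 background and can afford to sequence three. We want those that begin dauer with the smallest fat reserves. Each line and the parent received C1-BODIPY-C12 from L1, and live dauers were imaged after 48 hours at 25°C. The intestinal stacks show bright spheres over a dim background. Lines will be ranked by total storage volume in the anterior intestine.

The customary first step would be to mask the brightest spheres as gut granules and measure what remains. That suits late non-dauer larvae, but in new daf-2 dauers those spheres are predominantly lipid droplets. Masking them would rank our lines on leftover signal and could send the wrong three for sequencing.

Before ranking, we will image daf-2; glo-4 animals, which lack gut granules, beside the parent at dauer day 0, using identical dye and acquisition settings. If the spheres persist, segmentation will retain them. If they vanish, we will treat them as probable granules and rank by fixed staining instead. This qualitative control will not supply a numerical correction.

For retained objects, we will calculate volume as πd³/6, where d is diameter, sum within the same region of each animal, and rank lines by their medians. We will confirm that the lines entered dauer on the same schedule, because droplet size changes during entry. The three candidates must also show reduced stores by fixed Oil Red O staining before we submit their DNA.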